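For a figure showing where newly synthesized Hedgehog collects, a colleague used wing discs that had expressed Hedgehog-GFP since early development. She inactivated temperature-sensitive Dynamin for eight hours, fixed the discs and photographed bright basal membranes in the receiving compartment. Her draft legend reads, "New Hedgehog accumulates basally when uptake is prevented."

The legend does not follow, because these discs already contained Hedgehog-GFP. The basal signal could reflect redistributed old protein or a larger dose. When production begins with the block, expect apically biased puncta and no basal membrane buildup. She should add Gal80ts, keep Dynamin functional in producing cells, and shift from 18°C to 32°C to start expression and inhibition together. The apical preference is qualitative, so she should check it in full-depth stacks alongside uninduced and constitutive discs. Her present picture supports only a statement about accumulation after long-term expression.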